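## An antagonist can suppress a marker and spare your gene

In renal tubular cells given IL-1β, the IL-1 receptor antagonist anakinra can cut IL-1β mRNA roughly tenfold while leaving Fas mRNA induction essentially intact. Validating an antagonist on a convenient marker can therefore mislead: you could call Fas independent of IL-1β even when IL-1β is the stimulus you added.

## Why Fas may escape blockade

Fas mRNA is almost fully induced by about 40 pg/ml IL-1β, whereas IL-1β mRNA keeps rising at higher doses. With added IL-1β, the likely explanation is that residual receptor signaling saturates the more sensitive gene. A route that anakinra cannot block, such as newly made IL-1β acting inside the cell, remains possible, especially when TNFα drives IL-1β production.

## Check blockade on the gene itself

Before interpreting a negative antagonist result, give recombinant ligand with and without antagonist, alongside vehicle and antagonist alone. Use enough ligand to fully induce your gene and cover your experiment's exposure, which supernatant measurements can underestimate.

If your gene returns to near baseline, keep that antagonist dose. An unchanged response to your stimulus then argues against needing that receptor, but does not exclude the ligand. If your gene stays induced, the negative result is inconclusive, however far a marker falls. This detects the problem without identifying its cause.

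## What to try next

If your gene stays induced, first try titration. Dilute the ligand to find your gene's responsive range, then repeat the check with higher, nontoxic antagonist doses. More antagonist is not established to block Fas, and will not help if induction bypasses the receptor.

Whatever the check shows, test a cell-made ligand by knockdown, with a rescue control. This lowers the ligand wherever it acts, but partial knockdown could also leave a sensitive gene fully induced.

## When a marker is enough

The mismatch is established for these two transcripts in cultured primary human proximal tubular cells, with 200 ng/ml anakinra against 2.5 ng/ml IL-1β. With TNFα as the stimulus, anakinra lowers neither transcript. Other systems may also be affected.

A marker suffices to show that an antagonist batch is active. Strong marker suppression also indicates adequate blockade when your gene is known to depend on the same receptor, is unsaturated, and is no more sensitive than the marker. Otherwise, interpret a negative result only after the antagonist blocks the ligand's induction of your own gene.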